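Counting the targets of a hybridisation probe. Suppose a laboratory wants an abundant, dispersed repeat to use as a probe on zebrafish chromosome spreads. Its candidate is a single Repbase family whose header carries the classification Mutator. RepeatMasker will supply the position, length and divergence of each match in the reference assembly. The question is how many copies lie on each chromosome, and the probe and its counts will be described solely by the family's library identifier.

An ordinary count of matches answers this question. Care over classification is needed when hits are reported under a superfamily name. The supposedly autonomous zebrafish Mutator entries in Repbase do not match Mutator transposases, so a claim about Mutator abundance requires checking each family's catalytic domain and separating out the unconfirmed hits.

This laboratory is reporting a family identifier alone. Its claim is that certain loci resemble a particular consensus, which is exactly what RepeatMasker measures. Hybridisation likewise depends on nucleotide similarity, whatever the ancestry of the repeat. Moving the family to another superfamily would alter neither the count nor the probe's behaviour, and a transposase search would add nothing to the decision.

Run RepeatMasker with the unmodified library and select the hits bearing the chosen identifier. Join fragments that belong to one insertion, and retain copies that cover the probe region with enough similarity for the intended hybridisation conditions. Then tally those copies by chromosome and report them under the family's identifier.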